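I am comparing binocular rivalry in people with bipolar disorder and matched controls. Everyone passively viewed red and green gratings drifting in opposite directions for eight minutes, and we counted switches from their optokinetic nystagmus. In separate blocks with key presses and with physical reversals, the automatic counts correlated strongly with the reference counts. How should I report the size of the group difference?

Ordinarily you would subtract the group means, but that probably understates the gap. Even well-correlated detectors can overcount slow switchers and undercount fast ones, plausibly through steady false alarms plus proportional misses.

Using your reference blocks, fit measured rate = h × reference rate + f in each group, checking the slope against the physical reversals. If the coefficients agree, divide the group difference by h. Otherwise, correct each group as (measured rate − f)/h. Report raw and corrected differences. Evidence for this model is thin, so test it on held-out blocks, and note that passive viewing may change the coefficients.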